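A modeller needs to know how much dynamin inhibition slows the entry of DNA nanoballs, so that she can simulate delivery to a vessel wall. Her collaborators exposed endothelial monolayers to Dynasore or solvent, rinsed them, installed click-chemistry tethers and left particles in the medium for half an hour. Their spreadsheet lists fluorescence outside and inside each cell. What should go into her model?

Internal signal accumulates from bound particles, while the medium replenishes the surface, so the pools have no fixed total. Pretreatment can also weaken attachment, even with synthetic tethers. Expect both to shrink, although evidence across systems is thin.

Define S and I as background-subtracted, treated-to-solvent ratios outside and inside. If uptake equalled rate × bound amount × time, then I = relative rate × S. The relative rate would be I/S, and I alone would exaggerate inhibition.

Actual uptake is not proportional to binding, so titrate particles on solvent-treated cells and model the internal shortfall at matched surface signal.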